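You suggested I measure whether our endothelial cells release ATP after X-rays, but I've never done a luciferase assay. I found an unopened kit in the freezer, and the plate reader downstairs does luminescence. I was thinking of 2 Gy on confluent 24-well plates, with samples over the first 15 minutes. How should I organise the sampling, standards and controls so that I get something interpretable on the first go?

Start with an unirradiated practice plate, because pipetting or jolting endothelial cells releases ATP and can swamp a radiation response. This also tests the kit.

For the experiment, change to 500 µl of HEPES-buffered HBSS with calcium and magnesium, then rest plates for an hour at 37 °C near the irradiator. Use separate triplicate wells for baseline and 2, 5, 10 and 15 minutes after 2 Gy, with an identically handled sham plate. Gently withdraw 100 µl, chill, spin briefly and read 50 µl promptly in a white plate.

Run 0.1 nM to 1 µM standards in the same buffer, plus blanks, a hypotonic positive control and an apyrase-treated sample. Check LDH for leakage.

If the signal is weak, try 100 µM ARL 67156 to slow ATP breakdown.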